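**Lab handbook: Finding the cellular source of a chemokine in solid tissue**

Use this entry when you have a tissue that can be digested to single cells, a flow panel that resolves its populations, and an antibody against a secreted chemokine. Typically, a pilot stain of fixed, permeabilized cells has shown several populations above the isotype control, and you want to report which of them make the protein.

1. **Keep brefeldin A present through digestion and incubation, for about four hours altogether.** It holds newly made protein inside cells, although it leaves previously bound chemokine on their surfaces.
2. **Prepare a surface stain and a total stain from every sample.** This step matters most, because antibody added after permeabilization reaches both pools and makes capturing cells resemble producers. Stain the surface tube intact and cold, then fix and permeabilize it. Stain the total tube after permeabilization.
3. **Match antibody, concentration and instrument settings, and give both tubes their own background controls.** The signals must be comparable. An isotype alone is insufficient, because captured chemokine is real antigen.
4. **Calculate two values per subset and sample from background-subtracted medians.** Use internal = total − surface, and surface fraction = surface ÷ total. Compare subsets on internal signal, since capture can inflate some far more than others.
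5. **Cross-check by blocking the surface with unlabeled antibody of the same clone before staining internally.** Fixation affects staining, so the arithmetic is approximate.
6. **Measure transcript in each subset.** Sorted-cell qPCR, single-cell RNA sequencing or in situ hybridization will serve. Endocytosis can put another cell's protein inside, whereas RNA measurements are unaffected by capture.
7. **Survey the remaining compartments.** The main source may lie outside your chosen gates, for example in endothelium.
8. **Assign production where internal protein and transcript agree.** A largely surface signal with scant transcript suggests capture, without excluding some synthesis or revealing the supplier. If you have only the total stain, report positivity and state that the assay cannot tell synthesized from surface-bound protein.

Subset-specific capture rests on narrow evidence, its binding mechanism is unsettled, and neither the calculation nor the blocking check is validated. Measure the surface fraction in your own tissue. If it is negligible, the ordinary reading needs little adjustment.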